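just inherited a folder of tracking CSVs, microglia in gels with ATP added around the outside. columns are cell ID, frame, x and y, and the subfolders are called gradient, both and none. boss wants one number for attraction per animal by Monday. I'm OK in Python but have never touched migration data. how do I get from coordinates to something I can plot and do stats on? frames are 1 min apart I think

Use the forward migration index: each cell's net displacement toward the ATP divided by its total path length. It runs from -1 to 1, with zero meaning no bias. Your number per animal is the mean index in gradient minus that in none. The both folder probably means ATP inside and outside. Confirm that, the frame interval, the units and which files belong to which animal.

You also need the ATP direction, which the CSVs don't give you. For a whole round gel, use the unit vector from its center to each cell's starting point. For an edge field, use the direction toward that edge. Treat controls identically, and remember that image y usually runs downward.

In pandas, group by file and cell ID, sort by frame, take diff() of x and y, and sum np.hypot(dx, dy) for path length. Dot the net displacement with your unit vector and divide by that length. Use the same time window throughout, and drop tracks under about 20 frames or with impossible jumps. Average per gel, then per animal.

Plot the three conditions with a line joining each animal, and run a paired t-test of gradient against none, reporting the confidence interval. Animals are your n. Also plot tracks from a common origin, since a shared direction in none suggests drift.

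For general stimulation, compare speed (path length over time) in both against none. Equal ATP inside and outside could still leave a weak gradient if the gel binds it or cells break it down. That's uncertain for your gels, so check the index in both and report it separately. If it's positive, subtracting it could remove real attraction, so treat gradient minus both as a conservative estimate.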